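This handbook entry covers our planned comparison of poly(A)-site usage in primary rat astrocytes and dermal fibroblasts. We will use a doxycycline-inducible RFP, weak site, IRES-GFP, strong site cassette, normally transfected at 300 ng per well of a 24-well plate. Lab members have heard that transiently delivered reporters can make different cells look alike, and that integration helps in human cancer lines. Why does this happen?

In HepG2 and HeLa, transient reporters do understate the difference, and piggyBac integration reveals clearly higher proximal usage in HepG2, matching endogenous genes in direction. The reason remains an open question. Chromatin or elongation rate on a plasmid could be involved, or transfection stress and surplus copies could swamp the processing machinery. Primary rat cells may behave differently, so work through these steps.

1. Measure endogenous isoform ratios in both cell types by RT-qPCR or 3′-end sequencing. These give the direction a useful reporter must reproduce.

2. Transfect the reporter and a control lacking the proximal site at 300 ng and 30 ng per well, with rtTA supplied. Trying two doses is cheap compared with making pools, and the control gives each cell type its own baseline.

3. Induce with 2 µg/mL doxycycline for 24 hours, then measure log2(RFP/GFP) by flow cytometry in live double-positive cells. Proximal cleavage yields only RFP, so higher values mean more proximal usage.

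4. Keep a dose only if it clearly separates the cell types as their RNA does. Neither a faint trend nor a good response to site strength within one cell type validates the comparison.

5. If neither dose passes, try integration. One workable recipe for the cancer lines is to co-transfect a piggyBac reporter carrying hygromycin resistance with transposase, begin 400 µg/mL hygromycin B a day later, and select for at least 4 days. Confirm that this concentration suits your cells, and include a no-transposase control to show when selection has worked.

6. Make independent pools to expose variation from insertion sites or selection, and repeat step 3 with reporter and control. Judge agreement by direction, since the reporter gap need not equal the endogenous one.

7. Adopt the pools if they clearly agree with the RNA. Otherwise, compare the astrocytes and fibroblasts using endogenous RNA alone.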